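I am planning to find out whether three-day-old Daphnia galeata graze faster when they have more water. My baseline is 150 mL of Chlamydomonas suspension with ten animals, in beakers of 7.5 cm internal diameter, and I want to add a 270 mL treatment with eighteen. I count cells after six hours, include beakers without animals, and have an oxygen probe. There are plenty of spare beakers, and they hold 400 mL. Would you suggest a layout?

Most people would just pour more into the same beakers. That raises your water's depth-to-diameter ratio, r, from 0.45 to about 0.8. Daphnia in relatively deeper water rest more, swim more slowly and clear less, so you could mistake shape for volume. Normal oxygen readings and blanks would not reveal this, because the grazing itself changes. Widening at constant depth also misleads, since it generally raises clearance.

Instead, scale both dimensions using D = (4V/(πr))^(1/3), with V in millilitres and diameter D in centimetres. At r = 0.45, your 270 mL needs a vessel 9.1 cm across, filled to about 4.1 cm. This scaling is reasoned but untested, and absolute depth still increases. If you can, also run both volumes at r = 0.8, with diameters of 6.2 and 7.5 cm, and test the interaction between volume and ratio.

Give each geometry six grazed vessels and six blanks, with equal animal size, starting food and mixing. Calculate clearance as V × ln(final blank density/final grazed density)/(animals × hours), and compare volumes within each ratio.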